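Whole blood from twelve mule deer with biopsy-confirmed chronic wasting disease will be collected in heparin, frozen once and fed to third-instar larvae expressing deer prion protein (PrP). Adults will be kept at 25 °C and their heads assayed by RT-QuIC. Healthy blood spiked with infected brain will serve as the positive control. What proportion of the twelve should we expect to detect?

Any forecast from this design assumes that a spiked sample behaves like a naturally positive one. Spiking tests whether the surrounding fluid interferes, but the added target retains the character of its source. The control can thus pass while real specimens are missed.

The seeds in your control come from brain, which produces both seeding and physical decline in these flies. Blood from infected animals produces the decline without detectable seeding, possibly because its prions are sparse or multiply differently. Expect none of the twelve to be detected. A successful spike would then tempt you to declare their blood free of infectivity.

Please make climbing and survival the endpoints, and replace the spike with blood from an established infected donor. Add buffer and uninfected blood, matching the blood controls for heparin and freezing. Give 250 microlitres of a 1:100 dilution to both PrP larvae and non-PrP larvae carrying the same driver. Retest three groups of 15 mated females as they age, and compare survival by log-rank test. Call a donor presumptively positive when per-vial climbing slopes fall significantly faster than with uninfected blood in PrP flies alone, whatever RT-QuIC says. Promise no detection rate, because few donors have been examined, and repeat any sample that harms both genotypes.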